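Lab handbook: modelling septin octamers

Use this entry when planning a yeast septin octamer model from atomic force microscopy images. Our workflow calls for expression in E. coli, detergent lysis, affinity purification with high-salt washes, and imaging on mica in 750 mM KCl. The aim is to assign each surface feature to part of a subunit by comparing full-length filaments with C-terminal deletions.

Nothing in this workflow shows that the protein is free of lipid. A yeast septin complex prepared this way displays periodic, one-sided dots that are probably carried over from the host's membranes.

1. Record features lost in a mutant as dependent on that region, because bound material leaves with the domain.
2. Extract dotted and bare constructs with chloroform and methanol, using equal amounts so that they can be compared.
3. Extract a spiked sample too, capping the added lipid at what the dots' size and number allow. This tests whether a negative result means anything.
4. Run thin-layer chromatography with phospholipid and detergent standards to identify spots, and a buffer blank to reveal background.
5. If either substance is present, try washing the immobilized protein with CHAPS, then dialyze it out. Check the complex's integrity, since this wash has not been validated. Reimage with and without lipid, because loss and restoration of dots points to bound lipid.
6. If both are absent and the spike is visible, omit the wash and model the dots as probable protein.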